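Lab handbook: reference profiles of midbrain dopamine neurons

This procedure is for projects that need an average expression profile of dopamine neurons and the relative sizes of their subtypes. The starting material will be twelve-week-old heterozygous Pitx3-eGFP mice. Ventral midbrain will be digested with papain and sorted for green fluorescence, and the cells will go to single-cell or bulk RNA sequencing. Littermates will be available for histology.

Take the profile from cells of confirmed identity and the proportions from tissue. Cells low in dopamine transporter (Dat, gene Slc6a3) can exceed half of sequenced cells, and roughly half of them lack Th and dopamine machinery. An unchecked pool could be a quarter non-dopaminergic.

1. Write down which neurons you want. A Dat-high definition excludes real dopamine subtypes that are Th-positive but Dat-low.

2. Classify single-cell clusters with Slc6a3, Nxph4, Gad2 and Th, and merge only those expressing Th. GFP cannot settle identity, as even intact tissue contains green cells without TH. This selection is workable, though not shown to outperform alternatives.

3. Measure subtype sizes in age-matched sections. Dat-low cells are estimated at only a tenth there, and dropping clusters does not repair the proportions. Poor survival of Dat-high neurons during isolation is the likely, unproven reason for the gap. One option is in situ sequencing of subtype markers on 10 μm sections at four coronal midbrain levels.

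4. Record discarded and unclassified cells, since filtering may undercount Dat-low cells in tissue.

5. Before bulk sequencing, stain a sorted aliquot and age-matched sections identically for Th and Slc6a3 mRNA. Score every cell with GFP protein, or you will miss those lacking both transcripts.

6. Compare the Dat-low shares. A much higher share after sorting implicates isolation but cannot separate fragility from dissection, gating or transcript loss, so use the tissue figures. Similar shares point to assay differences, so favour these direct counts.

7. Do not rescale data with the round fractions above. Their effect on bulk profiles and their extent in other preparations are not established.

8. If Th-negative cells are rare in the aliquot, pool and state the purity. Otherwise, try selecting Dat-high cells with both GFP and a Dat-Cre-driven red reporter. That sort is not an established fix, so stain its output before making libraries.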